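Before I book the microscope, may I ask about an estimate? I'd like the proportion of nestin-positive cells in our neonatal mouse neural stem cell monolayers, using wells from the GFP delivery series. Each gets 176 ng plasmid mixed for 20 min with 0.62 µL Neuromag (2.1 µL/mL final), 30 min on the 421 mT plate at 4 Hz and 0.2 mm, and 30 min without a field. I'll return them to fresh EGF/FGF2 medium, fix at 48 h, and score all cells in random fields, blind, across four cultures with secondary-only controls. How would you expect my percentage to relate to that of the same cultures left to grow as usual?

I'll picture what one of these stem cells goes through. During the 20 minutes of complex formation, it is still sitting undisturbed in its well. It then meets a small dose of coated iron oxide and DNA in roughly 0.3 mL of medium. For half an hour the magnet draws particles onto its surface and jiggles them, and it begins taking them up. After another half hour it gets fresh medium and spends two days with EGF and FGF2.

Could that hour push it to differentiate? Even if the transfection medium lacked growth factors, losing nestin generally takes days of sustained withdrawal or a strong differentiation cue. A static field of this size and a gentle 0.2 mm oscillation are unlikely to supply one. Any brief stress is followed by about two days of conditions favouring self-renewal, and the existing nestin filaments turn over slowly.

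Could the treatment instead change which cells remain to be counted? Cationic particles can kill or detach cells, but the dose is low and the exposure short. Loss would also have to be both large and selective. If I take an illustrative culture that is 95% positive and kill a fifth of the positive cells while sparing every negative one, it still reads about 94%. Scoring all cells also avoids the bias I'd get by counting only GFP-positive ones, which may favour dividing cells.

I'd expect your percentage to be essentially the same as in untreated cultures of the same age and density, within a few points, and probably a large majority of the cells. These wells are reasonable for the estimate, so I'd book the microscope, with nestin in a red or far-red channel clear of GFP.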